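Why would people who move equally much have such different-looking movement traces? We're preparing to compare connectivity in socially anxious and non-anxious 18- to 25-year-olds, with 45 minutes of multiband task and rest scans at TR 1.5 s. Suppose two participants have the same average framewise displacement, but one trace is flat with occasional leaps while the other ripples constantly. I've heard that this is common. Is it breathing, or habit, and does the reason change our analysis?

**Top answer:** The variation is real, but its cause is unresolved. Among young adults scanned like yours, the sheer size of motion explains approximately half the variance in framewise displacement (FD) features. The leaps, rhythms and persistence of a trace form additional dimensions, and that arrangement recurs on both Trio and Prisma scanners.

People may have characteristic styles of moving, and breathing may contribute some of the pattern. Neither explanation has been proven, so don't label a rippling trace as respiratory just from its appearance. It is also less certain that these dimensions affect connectivity than that they exist.

You can do the analysis without settling the cause. What you need to learn is whether your groups differ in ways an average conceals, and whether your finding is sensitive to that.

1. Capture the leaps and overall size in each run with the mean, median, SD, skewness, log of the peak, and fitted gamma shape and log scale.
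2. Capture the ripples with a maximal overlap wavelet transform. Keep the portion of total variance at 0.01–0.08 Hz and the logged ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz.
3. Capture persistence with all three Hurst estimates from MATLAB's wfbmesti.
4. Give each participant their across-run average on all twelve, standardize, and reduce to about five principal components.
5. Check the features and components against social anxiety, and against whatever connectivity variance mean FD leaves over.
6. Run your group contrast controlling for mean FD, then controlling for the components as well.

Step 6 could remove real anxiety-related variance, and it is no guarantee of a cleaner estimate. Show readers both contrasts, describe the components by what they measure, and stay with mean FD if the checks turn up nothing more and the contrast barely changes.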